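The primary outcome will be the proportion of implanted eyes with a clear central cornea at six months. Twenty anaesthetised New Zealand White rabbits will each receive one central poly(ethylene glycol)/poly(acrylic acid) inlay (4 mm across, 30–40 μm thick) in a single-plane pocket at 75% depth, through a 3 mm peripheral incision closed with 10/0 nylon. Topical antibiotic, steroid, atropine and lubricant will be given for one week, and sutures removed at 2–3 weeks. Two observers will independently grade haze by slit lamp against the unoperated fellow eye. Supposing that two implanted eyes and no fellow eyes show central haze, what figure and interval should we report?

Each rabbit contributes one implanted eye, so the denominator is 20 independent eyes. The fellow eyes provide a reference for normal clarity and do not enter that denominator. Their remaining clear argues against background corneal disease as the source of haze.

Because the fellow eyes are unoperated, we have considered whether scarring from the surgery could be mistaken for a response to the inlay. To affect the result, such scarring would have to be central and still visible at six months. The incision and sutures, where a scar is most likely, are peripheral, and the sutures come out more than five months before grading. The pocket does cross the centre, but it is a single deep plane that leaves the overlying epithelium and its basement membrane intact. This kind of wound generally produces mild interface haze that fades over weeks to a few months, so lasting central haze from dissection alone is unlikely.

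Surgical haze could also only lower the proportion of clear eyes, so it cannot make the inlay look better than it is. An inlay cannot be placed without a pocket, and a hazy implanted eye counts against the primary outcome whatever the cause. A sham group would therefore leave this figure unchanged.

Both hazy eyes will be counted as failures, and their grades and the location of the haze will be described, along with agreement between the observers. With only two failures, the normal approximation would give an upper limit above 100%, so we will use the exact Clopper–Pearson binomial interval.

We will report that 18 of 20 implanted eyes had a clear central cornea at six months, which is 90% (exact 95% confidence interval 68% to 99%), with all 20 fellow eyes clear.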